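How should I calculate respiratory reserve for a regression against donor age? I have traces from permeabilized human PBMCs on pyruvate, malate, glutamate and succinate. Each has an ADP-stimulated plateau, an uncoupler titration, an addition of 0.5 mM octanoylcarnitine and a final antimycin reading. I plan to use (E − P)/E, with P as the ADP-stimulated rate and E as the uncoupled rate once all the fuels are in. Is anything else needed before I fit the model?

Take E from the plateau before octanoylcarnitine, and subtract the antimycin reading from both E and P. That fuel can pull uncoupled PBMC respiration down. Reserve in these cells may be only about a tenth of E, so even modest inhibition could erase it or turn it negative.

The effect is poorly quantified, so avoid a fixed correction and use a vehicle injection to distinguish it from drift. Fit your model to the recalculated ratios. If you also want fat oxidation, measure it in a separate, ADP-stimulated run.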